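A serine five residues from a binding motif looks safe to replace. Biochemists change such residues to alanine to prevent phosphorylation, but can weaken partner binding too, probably because the partner grips the motif's flanks. Generally, when one edit causes two losses, the intended loss gets too much credit.

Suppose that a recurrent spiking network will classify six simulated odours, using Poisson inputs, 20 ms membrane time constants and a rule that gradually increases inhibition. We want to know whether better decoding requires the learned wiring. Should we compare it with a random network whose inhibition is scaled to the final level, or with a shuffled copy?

Shuffling is also an edit with two consequences.

| | Protein | Network |
|---|---|---|
| Edit | Alanine substitution | Shuffle |
| Target | Phosphorylation | Learned structure |
| Probable casualty | Flanking contact | Stable firing |

Strongly driven cells can lose the inhibition fitted to them, so a collapse would not establish that the improvement needed learned wiring.

Choose the scaled network. A biochemist can edit around the binding site, whereas here you start afresh. Sample the initial weight distribution, since sampling the learned one essentially repeats the shuffle. Scale inhibition to the trained excitation/inhibition balance, keep plasticity off, verify similar firing statistics, and retrain the readout. This can restore nearly the whole gain, and only a remaining shortfall supports a role for structure.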